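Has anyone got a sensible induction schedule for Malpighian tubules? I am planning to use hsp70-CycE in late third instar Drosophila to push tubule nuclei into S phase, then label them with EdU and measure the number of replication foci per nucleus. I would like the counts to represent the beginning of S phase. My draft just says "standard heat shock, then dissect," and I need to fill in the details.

Start with 30 minutes at 35 °C rather than the customary 37 °C. The reason comes from salivary glands of late third instar hsp70-CycE; SuUR larvae reared at 18 °C. In those glands, the milder pulse brings every nucleus into S phase by 90 minutes. The hotter one produces straggling entry and needs something like two to three hours. Similar straggling in your tissue would mix foci counts from different stages.

Neither the advantage nor the timing is established for tubules, so build a check into your first run. Take larvae near pupation, pulse them, and leave them at room temperature. Dissect at 70 and 90 minutes after the pulse, give 4 µM EdU for 7–10 minutes, and fix right away. Process unheated larvae of matching age to see how much replication occurs anyway.

Look at the patterns as well as the percentage labeled, since a fully labeled tubule can still be asynchronous. Shift the dissection time if necessary, and collect your counts at the earliest point when most nuclei show induced early patterns.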